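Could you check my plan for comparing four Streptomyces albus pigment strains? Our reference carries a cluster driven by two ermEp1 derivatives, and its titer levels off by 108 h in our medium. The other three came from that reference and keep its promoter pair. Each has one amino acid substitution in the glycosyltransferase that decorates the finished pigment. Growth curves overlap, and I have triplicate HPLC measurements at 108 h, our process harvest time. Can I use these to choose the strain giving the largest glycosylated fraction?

Yes, go ahead with the samples you have. A shared harvest can mislead when strains have different promoters driving the cluster. Replacing native promoters with ermEp1 derivatives can postpone production and extend it by days, so the parent's harvest time may catch a new strain partway through.

Your four strains share the same promoter pair, and you established the harvest with that pair already installed. Any delay it causes is already built into your schedule. A faster or slower glycosyltransferase is part of the difference you want to detect.

For each flask, convert the peak areas to molar concentrations using the appropriate standards. Calculate the fraction as glycosylated pigment / (glycosylated pigment + unmodified pigment). Plot the individual values, then compare each variant with the reference using one-way ANOVA and Dunnett's test, provided the spreads are similar. Report the differences with confidence intervals. Check total pigment too, so that a high fraction does not conceal a poor yield. Confirm your preferred variant in fresh cultures, again harvested at 108 h.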